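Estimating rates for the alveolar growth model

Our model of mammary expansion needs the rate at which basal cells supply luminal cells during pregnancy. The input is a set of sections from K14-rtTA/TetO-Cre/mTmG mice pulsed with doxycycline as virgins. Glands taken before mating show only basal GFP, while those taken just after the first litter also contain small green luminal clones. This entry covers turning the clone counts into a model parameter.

1. Hold off fitting the raw counts. This driver can leak in luminal cells during pregnancy without doxycycline, despite clean virgin glands, so the entire fitted rate could be an artifact.
2. Collect never-induced mice with every transgene just after their first litter. This step matters most, because the background arises in pregnancy. Evidence for it is only qualitative, so there is no rate to borrow.
3. Record luminal clones per epithelial area, clone sizes and the labeled luminal fraction in both groups. Average by mouse, since sections from one animal are not independent.
4. Subtract the never-induced mean from the induced mean and calculate a confidence interval. Without a clear excess, the data do not justify a basal-to-luminal term.
5. Treat any excess as provisional, because the pulse may have marked rare luminal cells. Check it by labeling nearly all luminal cells in separate mice and testing for dilution through pregnancy.
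6. Leave the parameter unestimated until controls arrive, and log the clones as probable leak so that nobody builds predictions on them.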